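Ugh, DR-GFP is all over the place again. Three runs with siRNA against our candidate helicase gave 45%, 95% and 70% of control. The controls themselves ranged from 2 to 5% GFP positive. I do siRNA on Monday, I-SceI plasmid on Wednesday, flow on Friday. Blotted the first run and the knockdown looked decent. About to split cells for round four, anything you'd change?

Yes, I'd add a transfection control on Wednesday. My best bet is variable I-SceI delivery, which would explain controls ranging from 2 to 5% and can also differ between siRNAs within a run. Co-transfect a little mCherry plasmid, about a fifth of the DNA or less, and score GFP among the red cells. Use one master mix, with around 2 µg total DNA per 6-well, and include single-colour controls for compensation.

Next is variable knockdown, since you only know it worked in the 45% run. Blot every run from parallel wells, ideally on Wednesday and Friday. If you kept cells from the 95% run, blot those first. If the protein is returning by Friday, repeat the siRNA on Wednesday or bring the plasmid forward to Tuesday, provided it's already depleted by then.

The third suspect is growth, because HR needs cells in S or G2 and crowding suppresses it. Count the cells at today's split, start from a subconfluent flask, and aim for about 60 to 70% confluence on Wednesday, replating on Thursday if they'll fill the well. Fix some for a DNA content profile too, as a helicase knockdown could lower GFP just by holding cells in G1.

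For round four, run triplicate wells with non-targeting siRNA, your helicase siRNA and BRCA2 or RAD51 siRNA, plus a no-I-SceI well to set the gate. The positive control should cut HR by roughly 80% or more. Collect at least 20,000 live, single, red cells per well so you have several hundred GFP events in the controls.

If gating on red tightens things up, it was delivery. If the effect tracks the blot, it was knockdown, and if the positive control wanders too, work on the siRNA transfection. Your runs average 70% of control, so a modest defect is plausible but unproven. I'd want three runs under the new conditions with two independent siRNAs. If it's still noisy, switch to RAD51 foci in irradiated, EdU-positive cells, though normal foci won't exclude a later role in HR.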